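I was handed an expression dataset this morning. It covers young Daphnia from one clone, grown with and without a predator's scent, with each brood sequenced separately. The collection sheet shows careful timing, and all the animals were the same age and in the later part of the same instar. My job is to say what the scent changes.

Each library is a snapshot of siblings moving toward a molt at their own pace. Broods can thus separate into sub-stages that shape expression more than scent does, and a plain contrast would credit any imbalance to scent.

That pattern is not widely confirmed, so I'll look for it by checking whether my sample clusters track kkv and nvd1, which rise into premolt. I'll tabulate sub-stage against treatment and compare only where both groups have replicates. For leftover variation, I'll take the first principal component of those markers' variance-stabilized counts, confirm the groups overlap, and fit `~ phase + treatment`.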